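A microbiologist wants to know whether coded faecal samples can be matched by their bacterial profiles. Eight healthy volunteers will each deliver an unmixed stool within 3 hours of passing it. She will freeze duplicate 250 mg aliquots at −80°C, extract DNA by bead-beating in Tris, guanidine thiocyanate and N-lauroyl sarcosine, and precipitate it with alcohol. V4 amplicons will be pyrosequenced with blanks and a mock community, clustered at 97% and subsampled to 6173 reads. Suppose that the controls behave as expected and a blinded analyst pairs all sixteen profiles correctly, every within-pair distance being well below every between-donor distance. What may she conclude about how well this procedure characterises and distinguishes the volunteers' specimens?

The useful comparison here is between the variation separating two aliquots and that separating two specimens. Because each aliquot is extracted separately, the within-pair distance includes local differences in the stool as well as noise from extraction, amplification and sequencing.

One concern is that unmixed stool is patchy, so two 250 mg portions can differ. To defeat matching, that variation would have to approach the differences between donors, and the clear gap in distances shows that it did not for these portions. If they were taken side by side, they say less about distant parts of the stool, but the matching still holds.

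Another is that duplicates can agree while sharing a bias, such as incomplete lysis or primer mismatch. Bead-beating in guanidine and detergent is well suited to opening tough cells, and the satisfactory mock community argues against gross distortion in the steps it passed through. It tests lysis only if it was supplied as whole cells. Some remaining bias could shift particular abundances, but it would not create eight distinct, correctly paired profiles.

Finally, 6173 reads will miss rare organisms. A cluster at 1% yields about 62 reads, one at 0.1% about six, and one at 0.01% often none. That limits the inventory, but there was evidently ample information to separate these specimens.

She may conclude that the procedure gives repeatable profiles of the commoner bacteria and clearly distinguishes all eight specimens, with combined aliquot and technical variation well below the differences between them. The controls support these being useful relative-abundance profiles at the resolution of 97% V4 clusters. With one stool per volunteer, the result establishes matching of specimens, and recognising the same person on another occasion would require further collections.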